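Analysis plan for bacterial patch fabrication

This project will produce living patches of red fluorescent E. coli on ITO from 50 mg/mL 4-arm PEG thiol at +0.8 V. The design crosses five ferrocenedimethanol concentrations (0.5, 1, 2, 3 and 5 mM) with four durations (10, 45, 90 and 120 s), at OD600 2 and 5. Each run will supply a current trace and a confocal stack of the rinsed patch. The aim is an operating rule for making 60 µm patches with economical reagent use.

**Rationale.** We will select concentration before duration and will not fit a pooled curve of thickness against charge. Below about 2 mM, charge is expected to accumulate with little growth, probably because cells return oxidized mediator to its reduced state before it crosslinks PEG. A pooled fit would wrongly suggest that longer runs compensate for dilution.

**Measurements.** Thickness will come from a green label on about 0.1% of the PEG, since bacteria do not mark unoccupied gel. Cells will be counted per unit area. Runs leaving no gel will be retained as zeros. The delay after loading will be fixed and deviations flagged, because settling can inflate counts independently of thickness.

**Primary analysis.** We will calculate Q = ∫I dt and mean current density, Q/(area × time), for every run. Thickness and count will be plotted against Q separately by concentration and cell density. Where charge ranges overlap, we will compare patches at equal Q and report their current densities.

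**Decision rule.** A concentration will be rejected if added charge yields no appreciable thickness, and treated as marginal if it traps far fewer cells than 5 mM at similar charge. We will choose a value safely above both categories, defaulting to 5 mM. Neither the lower cell density nor a higher potential will be assumed to rescue a rejected condition.

**Duration.** At the selected concentration only, we will fit thickness = k√t and solve t = (60 µm/k)². At 5 mM, this should be around a minute. We will not extrapolate beyond about 100 µm.

**Control and scope.** Rejected conditions will be repeated with similarly sized inert beads. Gelation would indicate interference by cells, although it would not directly demonstrate mediator diversion. The rule will cover this formulation, organism and electrode for runs up to two minutes, and will not be applied to cell-free gels.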